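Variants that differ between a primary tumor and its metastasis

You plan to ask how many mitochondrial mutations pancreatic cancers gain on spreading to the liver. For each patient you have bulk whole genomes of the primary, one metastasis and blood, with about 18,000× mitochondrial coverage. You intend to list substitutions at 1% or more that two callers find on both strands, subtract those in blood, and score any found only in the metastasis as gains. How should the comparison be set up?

In bulk tumor genomes, a mitochondrial call list that reaches down to 1% can contain too many T>G substitutions. Deep coverage, agreement between callers, a blood control and reads on both strands do not prevent this. Any such call listed for only the metastasis would be scored as a gain.

Cause: The source is unidentified, although a technical artifact is suspected.

Remedy: Build the comparison on calls above 5% heteroplasmy. This is the change that matters most.

1. Analyze each primary and each metastasis with Mutect2 in mitochondrial mode and with a SAMtools mpileup-based tumor-normal caller, using blood as the normal. Take the calls common to both.

2. Drop positions 513–525 and 3105–3109.

3. Accept a call when it exceeds 5% in the tumor sample, is under 1% in blood, and has two or more tumor reads on each strand.

4. Compare the accepted lists within each patient. For a variant accepted in only one sample, show its read fraction in both. A move from 4% to 7% crosses the cutoff without showing that a new mutation arose.

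If you need smaller fractions: Divide the calls into those at 1–5% and those above 5%. Plot the substitution types by strand for each set, keeping the control region apart. The upper set should be dominated by heavy-strand C>T and light-strand T>C, with the bias inverted in the control region. If the lower set matches, reduce the cutoff and confirm the important gains in an independent library. If it has more T>G, lacks the strand bias or cannot be assessed, remain at 5%. To study faint variants that might have seeded a metastasis, first validate them in independent, error-corrected libraries.

Reporting: Give the cutoff with every count, and describe the gains as variants above 5% in the metastasis only.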